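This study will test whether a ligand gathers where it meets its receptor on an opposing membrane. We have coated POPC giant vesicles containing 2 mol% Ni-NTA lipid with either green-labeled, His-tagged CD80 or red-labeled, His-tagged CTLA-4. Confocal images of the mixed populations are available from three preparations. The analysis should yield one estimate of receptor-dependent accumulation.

We will select green–red pairs, subtract background, and divide the green contact intensity by the sum of the green intensities on both free membranes. Ratios will be averaged within each preparation and then across preparations.

A ligand that binds itself would inflate this estimate, as can happen with refolded, labeled class I peptide-MHC or PD-L1 on such vesicles. Our proteins are CD80 and CTLA-4, however, and neither accumulates alone in this system. We will therefore apply no self-binding correction and interpret a ratio reliably above 1 as receptor binding.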